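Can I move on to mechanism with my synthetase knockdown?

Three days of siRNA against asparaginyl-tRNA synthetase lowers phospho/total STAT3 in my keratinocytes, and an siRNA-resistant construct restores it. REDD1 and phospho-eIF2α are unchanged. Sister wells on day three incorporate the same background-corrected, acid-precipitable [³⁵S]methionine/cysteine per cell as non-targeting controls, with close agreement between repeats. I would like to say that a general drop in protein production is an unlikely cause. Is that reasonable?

Yes, it is. That statement gets people into trouble when it rests on the two blots alone. Cells deprived of a synthetase for days can lose most of their protein synthesis while REDD1 and phospho-eIF2α look normal, because neither band measures a rate.

Your sister wells answer that concern. They measure synthesis directly, for this target, in these cells, on the day you see the phenotype, and they show no deficit. That is plausible, since even deep depletion of a synthetase can leave enough activity to support translation. Had incorporation fallen, you would need three days of comparable inhibition with cycloheximide, confirmed with a second drug. As things stand, there is no deficit for an inhibitor to match.

Write that global synthesis was unchanged on day three, making general inhibition an unlikely explanation, and show the incorporation data beside phosphorylated and total STAT3. Then go ahead with your mechanistic work. Both selective loss of a STAT3 regulator and a non-translational role for the enzyme are worth considering.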